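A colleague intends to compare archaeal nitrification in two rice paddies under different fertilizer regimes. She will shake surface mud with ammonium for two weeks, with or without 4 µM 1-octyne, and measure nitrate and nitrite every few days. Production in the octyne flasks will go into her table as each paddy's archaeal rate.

Add bacterial amoA qPCR at the start and finish, in both treatments from both paddies. In shallow stream sediment slurries, bacteria keep growing under this dose even when it is replenished, so the remaining nitrate overstates archaeal activity. Paddy mud needs its own check.

Head the column "octyne-resistant nitrification" meanwhile. If bacteria multiply only without octyne, the planned assignment is reasonable, with comammox unresolved. If they multiply in neither treatment, incubate longer. If they multiply under octyne while nitrate accumulates, keep that heading and do not rank the paddies by archaeal activity.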